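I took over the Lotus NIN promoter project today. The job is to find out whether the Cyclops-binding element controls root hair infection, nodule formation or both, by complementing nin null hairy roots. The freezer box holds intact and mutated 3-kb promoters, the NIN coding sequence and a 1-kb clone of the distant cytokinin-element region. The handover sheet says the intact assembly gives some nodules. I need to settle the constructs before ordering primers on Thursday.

An enhancer cut close to its core can rescue, yet leave nodulation dependent on a motif it could otherwise spare. With our 1-kb clone, I would expect the Cyclops-site mutation to remove threads and nodules together. About 5 kb rescues better and still allows nodules with that mutation.

So I'll amplify the 472-bp core with roughly 2.4 kb upstream and 2.2 kb downstream, fuse it to both promoters, and score threads, total nodules and infected nodules separately. That length isn't a proven minimum, so I'll check my intact construct against wild type first.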